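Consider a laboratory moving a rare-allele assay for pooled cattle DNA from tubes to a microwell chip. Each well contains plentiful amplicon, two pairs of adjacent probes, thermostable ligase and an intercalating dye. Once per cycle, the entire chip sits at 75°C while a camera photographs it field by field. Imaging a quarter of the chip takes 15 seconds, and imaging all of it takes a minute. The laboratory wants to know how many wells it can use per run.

Capacity should be decided by the detection limit required, because imaging time is also reaction time. Every well contains active ligase throughout the scan. Even 5–10°C above their predicted melting temperatures, probes seem to pair long enough to be joined in error, and later cycles amplify the mistakes. A scan lengthened by just ten seconds may make the limits about three times worse, with no warning from amplification efficiency.

Begin with the fewest fields and shortest exposures that give dependable images, and remove idle time. Design one probe on each strand to melt at 65–67°C and its neighbour at 69–70°C.

For each candidate scan duration, run frequency standards and roughly 25 wild-type samples. Obtain intercept a and slope b by regressing threshold cycle on log10(frequency). With wild-type mean m and standard deviation s, detection extends to 10^((m − 3s − a)/b) and quantification to 10^((m − 10s − a)/b). Add fields only while both remain acceptable. The mechanism is inferred and its magnitude may differ between instruments, so limits established in tubes cannot be carried over.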